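Dear colleague,

Can one strain both pass and fail the same safety test? A probiotic E. coli may die in blood serum after growing in rich broth, yet multiply in it after growing in a minimal glucose medium. The mechanism is unknown. What carries over to other fields is that a result which seems to describe an organism may really describe how it was kept. With that in mind, consider your proposal.

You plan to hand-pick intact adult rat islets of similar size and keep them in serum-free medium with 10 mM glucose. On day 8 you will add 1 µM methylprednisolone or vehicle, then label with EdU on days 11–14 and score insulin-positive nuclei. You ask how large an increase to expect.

You have specified the test closely, but it follows a long stay in conditions that may leave their own lasting mark. Those eight days are your broth, and the steroid is your serum. I suspect that you could see little or no increase, and wrongly decide that islets cannot respond.

That direction comes from purified adult rat beta cells, which the bacteria could never have predicted. On matrix without serum, they can lose their glucocorticoid response by day 6 while remaining viable. Nobody knows why. Treated by day 3 and continuously thereafter, they keep entering the cell cycle for two weeks.

Intact islets may differ, so divide each preparation between day 1 and day 8 starts. Give both six days of drug, with EdU for the last three and vehicle controls of matching age. If only the early group responds, reach day 14 by dosing from day 1 and renewing every three days.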